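An immunoblot against a receptor's HA tag is meant to show how much receptor a cell contains. With some constructs, the antibody detects the immature protein and misses the mature one, for reasons unknown. A change in processing could then masquerade as a change in amount.

Antithrombin staining is meant to report 3-O-sulfate groups on the polysaccharide heparan sulfate. It responds to just some of the motifs containing them, so an enzyme knockout can erase the stain while leaving most of the groups.

Each assay measures one variety and gets credited with measuring them all.

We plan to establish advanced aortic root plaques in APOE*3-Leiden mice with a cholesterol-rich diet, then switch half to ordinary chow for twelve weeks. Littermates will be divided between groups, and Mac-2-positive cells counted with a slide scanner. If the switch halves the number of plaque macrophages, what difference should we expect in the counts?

The count rests on one molecule while the intervention may alter who displays it. Such a signal reflects both the population's size and its visible share.

| Total sought | Seen | Unseen |
|---|---|---|
| Receptor | Immature form | Mature form |
| 3-O-sulfate | Antithrombin-binding motifs | Other motifs |
| Macrophages | Cells with Mac-2 (galectin-3) | Cells without it |

The direction comes from plaque biology. In other models, the visible share declines as lesions advance and climbs after statins or cholesterol withdrawal. Suspect a smaller drop than the true one here, or none. Half as many macrophages, each twice as likely to stain, would make the diet seem ineffective.

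Since Mac-2 can mask a loss of macrophages, take the total from CD68. Separate receptor bands can be added together, but these two stains overlap, so don't sum them. Co-stain with a nuclear dye and count complete plaques in three to five sections per mouse. Separately report double-positive cells divided by all CD68-positive cells, which should be higher on chow if this strain behaves like the other models.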